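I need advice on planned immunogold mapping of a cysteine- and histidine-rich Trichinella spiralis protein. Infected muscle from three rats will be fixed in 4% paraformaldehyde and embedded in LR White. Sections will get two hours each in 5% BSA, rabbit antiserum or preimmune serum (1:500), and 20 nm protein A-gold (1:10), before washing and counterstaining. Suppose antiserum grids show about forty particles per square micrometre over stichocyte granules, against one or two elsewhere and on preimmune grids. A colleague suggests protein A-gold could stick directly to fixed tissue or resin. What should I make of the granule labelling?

Direct sticking of protein A-gold is possible, but it makes a testable prediction: it should occur whichever serum came first. The preimmune grids contain the same granules and resin and receive the same block and gold conjugate, yet carry only one or two particles per square micrometre. Sticking would have to supply about forty to explain the result, and the control limits it to roughly 5% of that. The same comparison covers attraction of gold to cysteine-rich granule contents and binding of protein A to any rat immunoglobulin in the tissue.

A separate possibility is that immunization raised antibodies that also recognize another granule component. Preimmune serum cannot exclude this, but the cross-reaction would have to account for most of the signal to change the localization. Nothing described suggests that, and it is a matter of ordinary antiserum validation, such as a blot of larval extract.

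The twenty- to fortyfold enrichment should therefore be read as antibody-dependent labelling that places the protein in the stichocyte granules. The colleague's suggestion is already answered by the preimmune grids, and a gold-only control would add little. The location is consistent with storage for secretion, although it does not itself demonstrate release into the host cell.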